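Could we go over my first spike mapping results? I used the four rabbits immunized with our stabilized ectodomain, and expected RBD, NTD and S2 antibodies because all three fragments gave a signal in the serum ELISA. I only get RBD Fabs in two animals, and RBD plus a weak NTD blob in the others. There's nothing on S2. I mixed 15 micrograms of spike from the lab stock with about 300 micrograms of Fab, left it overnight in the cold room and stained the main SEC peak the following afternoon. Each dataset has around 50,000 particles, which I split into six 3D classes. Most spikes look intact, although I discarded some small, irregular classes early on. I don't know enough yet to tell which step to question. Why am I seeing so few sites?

My best bet is that RBD antibodies dominate and your workflow is missing the rarer ones. ELISA is far more sensitive than EM, so your result is plausible. I'd question these, in order:

1. Too little Fab. Only a small fraction is spike specific, and weak binders fall off during and after SEC. Try 1 to 2 mg per 15 µg of spike, and stain as soon as the peak elutes.

2. Coarse classification. Six classes can average away a Fab present on a few percent of particles. Try 20 or so without symmetry, then C3 symmetry expansion and focused classification without alignment, using generous masks around the NTD and S2. Aim for 100,000 to 150,000 particles next time.

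3. S2 antibodies that can't bind prefusion spike. Isolated S2 exposes normally buried surfaces and may be postfusion. Preincubate serum with excess intact spike and repeat the S2 ELISA. If the signal barely drops, more Fab won't help. Even genuine S2 binders can be hard to see, especially on the flexible stalk.

4. Damaged spike. Some stabilized spikes, notably 2P, partly unfold at 4 °C, and some Fabs break trimers apart. Your mostly intact particles make this less likely, but revisit the discarded classes and stain the later SEC fractions for Fab-bound pieces. Use a fresh aliquot and incubate at room temperature, alongside a spike-only control.

Start with reprocessing, since it costs no sample, and look through the 2D classes for Fabs that never reach 3D. Run the competition ELISA meanwhile. Then repeat one rabbit with the weak NTD blob at the higher Fab dose, first checking by ELISA that its Fab still binds spike. If new sites appear, redo the other three that way.

If S2 stays blank despite competing well with intact spike, deplete the Fab on immobilized RBD and map the concentrated remainder. Failing that, use competition against known S2 monoclonals, and report S2 as undetected by EM.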